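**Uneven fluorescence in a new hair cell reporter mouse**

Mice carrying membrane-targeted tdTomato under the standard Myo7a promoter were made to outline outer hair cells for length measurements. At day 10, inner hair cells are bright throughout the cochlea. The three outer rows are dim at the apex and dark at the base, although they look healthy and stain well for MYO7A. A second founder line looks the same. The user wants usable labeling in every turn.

Bright inner hair cells beside outer rows that fade toward the base are the signature of the canonical Myo7a isoform, the only one this promoter follows. The dark cells still stain because the antibody recognizes additional MYO7A, probably from a separate start site. Older animals, insulators and further founders are unlikely to help. Change the promoter, for example by crossing a CAG-driven, floxed-stop membrane reporter to Gfi1-Cre. Before measuring lengths, count labeled outer hair cells in each turn at day 10, keeping imaging settings constant.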